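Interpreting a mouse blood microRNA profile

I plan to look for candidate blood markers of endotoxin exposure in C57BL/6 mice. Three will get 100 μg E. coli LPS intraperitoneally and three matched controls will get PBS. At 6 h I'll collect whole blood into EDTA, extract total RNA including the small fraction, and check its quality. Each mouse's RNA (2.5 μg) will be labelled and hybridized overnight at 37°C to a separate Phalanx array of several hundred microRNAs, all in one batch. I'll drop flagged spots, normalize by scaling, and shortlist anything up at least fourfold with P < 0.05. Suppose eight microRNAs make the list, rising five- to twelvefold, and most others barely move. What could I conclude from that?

I first wonder whether chance could produce eight hits. Several hundred probes might yield fifteen to thirty at P < 0.05 alone, but noise would rarely also give consistent five- to twelvefold rises unless the spots were near background. Scaling moves all probes together, so it can't readily lift eight while most stay flat. Cross-hybridization at 37°C could blur close family members, but that would mostly misname a real change.

Next I consider what the handling does. EDTA could inhibit labelling enzymes, but extraction removes most of it, and both groups receive it. Any red cell lysis in the tube matters little, since I'm extracting those cells anyway. Labelling preferences apply to the same sequence in both groups, and PBS controls for the injection. I see no likely source of a selective fivefold artefact there.

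I also expect this LPS dose to deplete circulating lymphocytes and platelets and raise the neutrophil share by six hours. That could explain several-fold rises in cell-specific microRNAs. It limits any claim about induction within cells, but a composition-driven change can still mark exposure.

I would conclude that these eight are credible candidate whole-blood markers, most probably reflecting real increases in relative abundance six hours after this dose. I'd check that their signals clear background, then confirm them by RT-qPCR in new mice with a differential blood count. Dose and time series, along with other inflammatory stimuli, would show how sensitive they are and whether they are specific to endotoxin.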